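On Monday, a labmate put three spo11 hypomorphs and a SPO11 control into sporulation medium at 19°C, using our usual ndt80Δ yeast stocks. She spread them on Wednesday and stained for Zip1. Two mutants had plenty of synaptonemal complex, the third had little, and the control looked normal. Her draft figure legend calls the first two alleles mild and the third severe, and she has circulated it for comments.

These slides cannot support those labels. During lengthy ndt80 arrest, certain severe alleles gain synapsis in most nuclei, probably by slowly accumulating breaks, whereas others gain almost none. Her "mild" pair may simply respond well to waiting. The control already makes ample breaks and cannot reveal this.

She should repeat the comparison in NDT80 strains at 19°C, sampling each over time to catch peak prophase. Red1 staining should decide which nuclei count. The figure should then show what percentage of at least 100 Red1-positive nuclei per strain contain multiple Zip1 lines.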